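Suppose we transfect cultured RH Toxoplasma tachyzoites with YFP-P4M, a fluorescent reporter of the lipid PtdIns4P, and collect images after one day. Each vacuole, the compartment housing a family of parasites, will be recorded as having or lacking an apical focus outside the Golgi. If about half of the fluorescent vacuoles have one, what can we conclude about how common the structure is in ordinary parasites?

Answering "about half" would credit ordinary parasites with something the reporter makes. In RH tachyzoites, strongly expressed P4M often induces this focus, a mass of undersized vesicles containing secretory cargo from dense granules.

To separate the contributions, write the fraction of vacuoles with clusters at expression level x as

f(x) = b + i(x),

where b is the natural background and i(x) is the induced excess. Without the reporter, i is zero, so untransfected vacuoles give b.

Those vacuoles have no YFP, so we need an independent label. Antibody against the cargo protein GRA3 supplies it. We therefore stain at 24 hours and score GRA3 clusters in roughly 50 vacuoles per class: untransfected, dim and bright. Then

i(bright) = f(bright) − f(untransfected),

and likewise for dim. Expect b to be near 0.01–0.02.

P4M probably acts by keeping the lipid from native proteins, though it could instead reshape or tether membranes. The subtraction holds either way.

If i stays near zero, retain the reporter. If it grows with brightness, classify the focus as induced and take localization only from the dim range where cargo staining matches untransfected parasites.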